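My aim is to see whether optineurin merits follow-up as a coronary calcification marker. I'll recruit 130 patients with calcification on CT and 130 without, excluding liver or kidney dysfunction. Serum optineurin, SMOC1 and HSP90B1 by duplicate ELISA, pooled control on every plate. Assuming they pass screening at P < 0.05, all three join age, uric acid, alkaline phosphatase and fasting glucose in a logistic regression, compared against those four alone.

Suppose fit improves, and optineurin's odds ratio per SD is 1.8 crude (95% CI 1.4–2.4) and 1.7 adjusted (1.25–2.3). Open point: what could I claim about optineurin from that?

Let's first ask whether the seven predictors overlap enough to destabilise optineurin's coefficient. If they did, its interval would balloon on adjustment. From these intervals, we get log-odds standard errors of roughly 0.14 crude and 0.16 adjusted, while the estimate barely moves. Serious collinearity doesn't fit those numbers.

What else differs between our groups? We've excluded liver and kidney dysfunction and adjusted for age and three blood measures. Sex, smoking or statin use could still differ, but erasing an odds ratio of 1.7 per SD would take strong links to both optineurin and calcification. Would assay error cancel? The pooled control tracks plate drift, and random noise tends to weaken associations. Storage differences between groups wouldn't cancel, but nothing here suggests separate handling.

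We can therefore claim that higher serum optineurin is associated with coronary calcification in these patients, with about 70% higher odds per SD, independently of age, uric acid, alkaline phosphatase, glucose, SMOC1 and HSP90B1. The improved fit belongs to the three proteins together, while optineurin's adjusted interval supports a contribution of its own. It merits follow-up in an independent cohort, although we haven't yet shown causation or clinical usefulness.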